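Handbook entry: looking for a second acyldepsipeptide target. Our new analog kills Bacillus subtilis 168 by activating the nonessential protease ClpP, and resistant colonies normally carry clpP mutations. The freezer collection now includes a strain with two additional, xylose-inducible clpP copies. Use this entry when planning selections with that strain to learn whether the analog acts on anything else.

1. Pilot 10⁷ to 10⁸ cells per plate beside the parent, budgeting for unchanged resistance frequency. Multiplying per-copy frequencies fails because one copy's assembly-defective subunits can trap normal ClpP in inactive rings.
2. Immunoblot both strains with and without xylose, each with and without drug. Drug-induced native expression can swamp both additions.
3. Measure isolates' minimal inhibitory concentrations and sequence each copy and promoter before any genome. Intermediate resistance may simply mark a weakly expressed copy.
4. Reconsider the design if frequency stays unchanged. The supporting evidence is narrow, so let your pilot decide.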